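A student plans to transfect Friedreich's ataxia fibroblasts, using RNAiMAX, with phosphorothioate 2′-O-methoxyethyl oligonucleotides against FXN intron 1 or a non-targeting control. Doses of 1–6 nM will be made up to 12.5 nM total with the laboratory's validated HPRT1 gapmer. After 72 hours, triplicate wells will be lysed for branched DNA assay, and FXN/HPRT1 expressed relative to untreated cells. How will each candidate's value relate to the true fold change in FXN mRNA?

The filler oligonucleotide targets HPRT1, which is also the normalising transcript. A validated gapmer delivered by RNAiMAX at 6.5–11.5 nM should remove much of that mRNA through RNase H within 72 hours. Untreated cells receive no gapmer, so the loss does not cancel.

Each value will therefore overstate the true FXN fold change, equalling that change divided by the fraction of HPRT1 remaining. For illustration, 80% knockdown would make unchanged FXN appear to rise fivefold, and even the non-targeting control would look like an activator. The inflation may also vary with dose, since wells given the least candidate receive the most gapmer, which would distort the dose–response curve.

Comparing each candidate with the dose-matched non-targeting control would remove the bias only if knockdown were equal in both, and would still rely on a small, noisy denominator. The student should make up the total with a non-targeting oligonucleotide and confirm that HPRT1 stays steady, or normalise to an unaffected transcript such as PPIB. The HPRT1 gapmer belongs in separate wells as a transfection control.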